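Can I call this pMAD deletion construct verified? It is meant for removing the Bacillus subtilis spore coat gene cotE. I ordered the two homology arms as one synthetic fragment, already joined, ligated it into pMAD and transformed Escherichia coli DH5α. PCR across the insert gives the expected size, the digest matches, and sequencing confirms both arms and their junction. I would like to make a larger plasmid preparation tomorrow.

Yes, go ahead. A correct junction is insufficient when a gene has been deleted from the B. subtilis chromosome by integration and excision, because a copy can end up elsewhere along the way. Your arms were synthesized already joined and cloned in a host without cotE, so the deleted sequence was never there to be displaced. The digest and sequencing are enough for this plasmid. PCR inside the deleted region becomes relevant later, when you have B. subtilis candidates to verify.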